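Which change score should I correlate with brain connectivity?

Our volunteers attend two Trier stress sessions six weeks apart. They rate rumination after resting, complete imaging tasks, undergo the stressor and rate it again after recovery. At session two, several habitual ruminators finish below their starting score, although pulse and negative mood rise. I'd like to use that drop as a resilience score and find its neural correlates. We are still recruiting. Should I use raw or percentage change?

Neither establishes resilience, because the drop may precede the stressor. At repeat sessions, reliable increases over early rest can almost disappear, and around a third of high ruminators may end reliably lower, despite rising pulse and distress.

Start collecting another rating immediately before stress. For each session, calculate both recovery minus rest and recovery minus that new rating. A negative first difference with a positive second means rumination fell and then rose. Evidence for this at second sessions specifically is thin, so check yours before correlating anything. Your existing ratings cannot date the drop.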